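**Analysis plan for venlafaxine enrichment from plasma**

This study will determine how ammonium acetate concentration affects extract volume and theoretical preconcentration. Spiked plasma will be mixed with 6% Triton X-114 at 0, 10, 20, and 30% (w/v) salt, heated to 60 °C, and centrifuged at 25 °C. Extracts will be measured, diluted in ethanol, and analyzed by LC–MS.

Any aqueous layer beneath the surfactant will be withdrawn by microsyringe after decanting and before measurement or dilution. At 20–30% salt, the extract can lie between two aqueous layers, so decanting alone would inflate its volume and make these conditions appear to concentrate the drug less than they do. Layers will be counted in a pilot tube at every salt level, because the transition is not well established. Two-layer tubes with surfactant underneath will simply be decanted. Preconcentration will be calculated as plasma volume divided by isolated surfactant volume.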